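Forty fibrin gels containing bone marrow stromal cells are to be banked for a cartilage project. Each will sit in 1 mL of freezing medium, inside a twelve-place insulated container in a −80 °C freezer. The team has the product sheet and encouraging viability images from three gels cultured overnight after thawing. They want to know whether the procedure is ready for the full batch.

A passive container has no control over its cooling rate. Heat simply leaks out, so, apart from the heat released as ice forms, the rate is approximately (sample temperature − freezer temperature)/(R × C). Here R is thermal resistance and C is the heat capacity of the load and any core.

Design, loading and starting temperature therefore all matter, and similarly rated containers can differ about threefold in cooling time. It follows that you must measure your own arrangement. Log a probe in 1 mL of medium, with the other places filled as intended, for about four runs.

The equation also says that cooling slows as the temperature gap closes, so use a fixed interval: rate = 30 °C/(minutes from −10 to −40 °C). If this greatly exceeds 1 °C/min, raise R with insulation or C with added mass, and remeasure.

Viability stains report intact membranes, which injured cells can keep for days. Overnight images therefore cannot replace the curve. Confirm survival, growth and secretion at 24 and 96 hours against matched unfrozen gels.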